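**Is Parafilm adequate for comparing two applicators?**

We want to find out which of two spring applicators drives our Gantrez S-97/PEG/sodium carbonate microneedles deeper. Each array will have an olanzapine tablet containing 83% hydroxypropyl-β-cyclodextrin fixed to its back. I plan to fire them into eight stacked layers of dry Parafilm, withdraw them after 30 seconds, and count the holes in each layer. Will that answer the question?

Yes. That gel and tablet are a bad match during day-long wear in hydrated pig skin, where tablets with about 80% or more of this cyclodextrin make the tips detach. For wear, you would choose citric-acid-crosslinked PVA/PVP.

Your arrays, though, spend 30 seconds in dry film. Nothing swells and the tablet never dissolves, so that failure cannot affect your comparison. Penetration is properly judged dry. Use several fresh arrays per applicator, keep the backing surface constant, and pick the applicator that consistently puts more needles through the deeper layers.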